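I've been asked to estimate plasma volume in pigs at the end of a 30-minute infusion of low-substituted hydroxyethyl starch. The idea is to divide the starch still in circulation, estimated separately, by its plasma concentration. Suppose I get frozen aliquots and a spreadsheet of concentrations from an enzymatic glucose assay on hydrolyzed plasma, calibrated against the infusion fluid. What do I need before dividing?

My denominator needs attention first. Even at the end of infusion, the enzymatic value in pigs can be about a fifth below a total-glucose result, which would make my volume about a quarter larger. The enzyme misses substituted glucose, and the circulating starch has probably become more substituted already. I can't treat an early sample as diluted infusate. The o-toluidine reaction counts substituted glucose too, so on chemical grounds it should be closer to the truth. I'll hydrolyze the aliquots, including the earliest, read them with o-toluidine, and divide by those concentrations.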